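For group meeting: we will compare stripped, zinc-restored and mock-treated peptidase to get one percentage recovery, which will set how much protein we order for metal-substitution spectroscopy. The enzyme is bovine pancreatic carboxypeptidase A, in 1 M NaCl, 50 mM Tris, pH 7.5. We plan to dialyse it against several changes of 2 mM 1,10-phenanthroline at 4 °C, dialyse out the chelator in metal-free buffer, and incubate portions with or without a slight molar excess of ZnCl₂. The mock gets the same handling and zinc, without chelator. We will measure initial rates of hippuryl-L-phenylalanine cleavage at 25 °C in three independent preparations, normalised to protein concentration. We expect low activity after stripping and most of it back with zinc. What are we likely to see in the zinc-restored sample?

I need to track both the zinc and the protein. Carboxypeptidase A holds one catalytic zinc, and 2 mM phenanthroline over several changes should carry it out of the bag. Incomplete removal would raise the stripped sample's activity, but would not lower the restored sample's.

Could the empty protein become something zinc cannot rescue? The metal serves catalysis, and the fold does not depend on it. Its ligands are two histidines and a glutamate, so stripping exposes no metal-binding thiols to oxidation. Cold and loss of activity limit self-digestion, while 1 M NaCl keeps this poorly soluble enzyme in solution. General handling damage will also appear in the mock.

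Next the chelator has to leave, since any remainder could compete for the added zinc. Three hundredfold exchanges, for example, would take 2 mM to about 2 nM at equilibrium, far below micromolar enzyme. Stray zinc could refill some sites at this stage, but the portion without added zinc will reveal any such background activity.

Where else could the added zinc go? Tris and chloride bind it weakly, so the much tighter active site should win. Surplus zinc can occupy a second, inhibitory site, and the mock will have more surplus because its catalytic sites are already full. That could inflate apparent recovery. However, inhibition takes roughly micromolar free zinc or more, and diluting the enzyme to tens of nanomolar for assay brings about one spare equivalent well below that. The catalytic zinc dissociates slowly enough to stay bound during an initial rate measurement.

Finally, protein lost on the membrane cannot masquerade as failed reactivation, because rates are normalised to concentration. Those same concentrations and the sample volumes give the physical yield for the order.

I therefore expect the zinc-restored sample to regain most of its activity, plausibly 80 to 100% of the mock's specific activity and far above the stripped sample. I would run the three preparations as planned.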